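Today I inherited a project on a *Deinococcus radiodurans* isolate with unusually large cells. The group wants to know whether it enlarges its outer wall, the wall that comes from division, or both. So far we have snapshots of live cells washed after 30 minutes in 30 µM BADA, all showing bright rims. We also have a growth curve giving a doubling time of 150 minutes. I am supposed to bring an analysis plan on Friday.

I cannot conclude "outer wall" from those rims. In this species, such a pulse leaves septa essentially dark although they grow. The evidence for that pattern is narrow, so I will verify it in our isolate by repeating the pulse with 15 µM Nile Red during the second half. After washing, I should see red-only septa when I view the channels separately.

That contrast gives me two regions to follow. I will image one aliquot immediately and another after 150 minutes in the incubator, since two-laser time-lapse could stop growth.

At each time I need 40–50 newly separated, symmetric pairs without fresh ingrowth, drawn from independent cultures. At the start, I will measure one cell's green arc and red-only septum. At the end, I will measure green and red-only arcs around a daughter pair, where the old septum now faces outward, and omit the new septum.

Mann–Whitney tests will compare the times. Longer green means peripheral growth, and longer red-only means septum-derived growth. Both readings require that labeled cells double normally and that BADA stays where it was incorporated.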